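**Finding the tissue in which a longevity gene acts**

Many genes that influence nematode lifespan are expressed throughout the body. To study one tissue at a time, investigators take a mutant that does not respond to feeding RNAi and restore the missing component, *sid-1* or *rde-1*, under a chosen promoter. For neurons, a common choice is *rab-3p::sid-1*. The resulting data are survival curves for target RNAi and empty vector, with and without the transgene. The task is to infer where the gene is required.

The usual first interpretation assigns any transgene-dependent difference to neurons. This assumes that a promoter keeps its youthful pattern for life. In fact, *rab-3* transgenes can express in the intestine from approximately adult day 5 through at least day 10, and a *rab-3p::sid-1* strain can respond to intestinal RNAi. Omitting the transgene removes neuronal and intestinal rescue together, so that control cannot separate them. Since intestinal knockdown alone can shorten life by roughly 10–20%, an effect of that size could be wholly misassigned.

Five checks should precede a tissue assignment.

1. Examine a promoter reporter on adult days 1, 5 and 10, and later where practical. Attend to the posterior intestine, and judge autofluorescence against nontransgenic animals of equal age.
2. Expose the experimental strain to RNAi against *elt-2* for intestine, *bli-3* for hypodermis and *unc-112* for muscle. Include RNAi-competent and unrescued animals. Expression too faint to see can still support silencing.
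3. Measure knockdown of a fluorescent reporter within and beyond the nervous system in aged adults. This step is essential, because developmental phenotypes may be decided before leakage begins.
4. Put the unrescued mutant through the same assays, and confirm that target RNAi leaves its lifespan unchanged. Mutants of *sid-1* can retain some intestinal silencing.
5. Silence the target directly in the intestine, for example with *nhx-2p::rde-1* rescue. A matching effect makes leakage a possible explanation without excluding neurons. An absent effect, with knockdown verified, supports a neuronal site.

A single tissue may be named when silencing remains restricted at the relevant ages or independent evidence rules out the others. Otherwise, the result indicates neurons, intestine or both.

The risk is lower for young-adult traits and genes not expressed in the gut. Evidence for the drift comes from few lines, and its contribution to lifespan is unmeasured, so each construct needs its own testing.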